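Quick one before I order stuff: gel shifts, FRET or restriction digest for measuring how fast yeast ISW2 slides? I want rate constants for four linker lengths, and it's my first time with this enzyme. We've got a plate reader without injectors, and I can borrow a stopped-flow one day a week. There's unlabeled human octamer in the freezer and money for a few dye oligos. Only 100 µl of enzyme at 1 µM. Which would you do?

I'd use native gel sliding with dye-labeled DNA. It works with your unlabeled octamer, shows where the nucleosomes end up and spares your 100 pmol of enzyme.

1. Order one Cy5 primer for the zero-linker end and four unlabeled primers, giving linkers of perhaps 20, 40, 60 and 80 bp. Assemble end-positioned 601 nucleosomes by salt dialysis. Human octamer is fine for comparing linkers, but report the rates as specific to it. Yeast INO80 slides much faster on yeast histones, and ISW2 may or may not, so if absolute rates matter, check one linker with borrowed yeast octamer.
2. Pilot 5 nM nucleosomes with 10, 25 and 50 nM ISW2 at 25°C, in 50 mM KCl and 5 mM MgCl2 with BSA. Check saturation on the shortest linker.
3. Start with ATP, quench samples from 15 seconds to 20 minutes in excess ADP and plasmid DNA, and run a 5% gel. Fit loss of the starting band to an exponential.
4. If it's too fast, drop from 1 mM ATP to about 20 µM for all four, and report rates at that concentration.

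Twelve 30 µl time courses at 50 nM use only 18 µl of enzyme. Aliquot it at the first thaw.

Stopped-flow FRET is better if you need rates of seconds at saturating ATP, but it could consume your stock in a session, and the usual design needs labeled histone. Your plate reader would miss the start. Restriction digestion is the fallback if the shortest linker gives an unresolvable shift, though it reports sliding less directly.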